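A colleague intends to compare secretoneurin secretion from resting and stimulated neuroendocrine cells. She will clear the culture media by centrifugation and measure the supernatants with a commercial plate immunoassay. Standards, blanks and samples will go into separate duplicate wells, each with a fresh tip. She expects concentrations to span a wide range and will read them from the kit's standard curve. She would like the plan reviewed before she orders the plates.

The plan is sound. A wide concentration range would deserve extra attention if these supernatants were going through reversed-phase HPLC. In that setting, at least one acidic peptide of the same size as secretoneurin is reported to pass from a concentrated injection into the following run, even when the gradient climbs to 98% acetonitrile. The effect is described as more obvious in samples with little or no protamine. An HPLC analyst would run blanks after strong samples and, on finding peptide there, might add 75 µg/mL protamine to all standards and supernatants.

Here, each sample has its own tip and its own well. No injector or column is shared, so that route from one sample to the next does not exist. Protamine would solve nothing and would add an ingredient whose effect on the immunoassay would need testing.

She should include the ordinary standards and a medium-only blank, wash the plate as instructed and dilute any sample that exceeds the calibrated range. She can order the plates and run the assay unchanged.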